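Oligothiophene dyes are meant to reveal amyloid deposits in brain sections. They label plaques in one inherited prion variant but can miss the cores in another, possibly because the protein is folded differently. A dark core may thus be full of amyloid.

Phloroglucinol is meant to reveal lignin in plants, but reacts mainly with one of its residues. Mutant anthers can barely stain while keeping lignin's natural fluorescence, probably because its composition has changed. Both stains depend on a trait that only some examples possess.

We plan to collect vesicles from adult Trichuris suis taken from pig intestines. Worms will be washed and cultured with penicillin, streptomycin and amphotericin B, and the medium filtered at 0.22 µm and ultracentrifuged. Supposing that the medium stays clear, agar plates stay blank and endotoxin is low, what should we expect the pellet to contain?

Purity is being inferred from a few traits, so contaminants without them would leave the results unchanged.

- Amyloid or lignin as a whole corresponds to all bacteria.
- The stains correspond to cloudiness, colony growth and endotoxin.
- The unstained material corresponds to mycoplasma, which usually escape all three.

Expect vesicles and other particles, possibly including mycoplasma. In Ascaris cultures these can outlast the same drugs and pass the filter, inflating apparent vesicle yield by an unknown amount. For Trichuris, this remains a suspicion.

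To settle it, run a mycoplasma PCR on each day's harvest. Split the worms, giving half ciprofloxacin at 10 µg/mL in washes and 5 µg/mL throughout culture. Adopt these Ascaris doses if they control mycoplasma while preserving motility and vesicle activity, and combine only harvests negative by both PCR and plating.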